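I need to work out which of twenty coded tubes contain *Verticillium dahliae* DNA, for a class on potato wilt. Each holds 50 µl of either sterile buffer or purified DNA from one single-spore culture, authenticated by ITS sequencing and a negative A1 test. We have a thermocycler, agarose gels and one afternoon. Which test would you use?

The usual choice is Df/Dr PCR, which means hanging an identification on one signal. That overcounts whenever something else in the sample set can respond. Among unknown cultures, *Gibellulopsis nigrescens* and some other *Verticillium* species can give the same band, so positives need ITS sequencing even when host and appearance fit.

Such a mistake requires a second fungus, though, and your tubes offer only a verified one or buffer.

Go ahead with Df/Dr. Run all twenty alongside the ordinary positive and no-template controls, separate the products beside a ladder, and score tubes giving 490 bp as containing *V. dahliae* DNA. There's no need to sequence them.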